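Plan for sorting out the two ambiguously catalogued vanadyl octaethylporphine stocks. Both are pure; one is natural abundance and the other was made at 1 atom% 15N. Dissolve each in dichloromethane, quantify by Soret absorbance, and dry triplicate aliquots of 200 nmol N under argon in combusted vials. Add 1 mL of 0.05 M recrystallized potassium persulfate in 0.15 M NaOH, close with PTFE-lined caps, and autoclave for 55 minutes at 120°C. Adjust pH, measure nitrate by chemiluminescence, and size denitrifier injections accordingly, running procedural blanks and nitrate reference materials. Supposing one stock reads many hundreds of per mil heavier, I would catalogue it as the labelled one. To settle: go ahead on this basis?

The size of the expected difference sets how good the chemistry needs to be. Natural nitrogen is about 0.37 atom% 15N, so a stock at 1 atom% should read roughly 1,700 per mil above air, while the unlabelled one should lie near zero.

My main concern is incomplete oxidation. Vanadyl octaethylporphine is robust and insoluble in water, and a dried film may react poorly with alkaline persulfate. The oxidant is in roughly tenfold excess, and there is enough hydroxide to keep the digest alkaline, but neither guarantees access to the solid. Recovery could therefore be low, with some isotopic fractionation. That would matter for an accurate natural-abundance value, but fractionation of perhaps tens of per mil cannot create a gap of many hundreds. The chemiluminescence measurement will also reveal poor yields before injection.

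Reagent nitrogen becomes more important if recovery is low. However, it has approximately natural composition, so it would pull the labelled stock towards zero and could not make the unlabelled one strongly enriched. Even an equal mixture of blank and labelled nitrogen would read roughly 850 per mil. Recrystallized persulfate and procedural blanks already address this, and a reading below the theoretical value would not overturn the assignment.

Could vanadium upset the denitrifiers? Each vial holds only about 50 nmol, both stocks contribute it alike, and inhibition would mainly reduce the nitrous oxide yield. Likewise, modest carryover would narrow the gap without reversing it, and errors in Soret quantification would affect calculated recovery rather than the isotope ratio.

I would go ahead as planned and catalogue the stock that reads many hundreds of per mil heavier as the labelled one. Given two pure stocks and that result, I am very confident that the risk of misassignment is negligible.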